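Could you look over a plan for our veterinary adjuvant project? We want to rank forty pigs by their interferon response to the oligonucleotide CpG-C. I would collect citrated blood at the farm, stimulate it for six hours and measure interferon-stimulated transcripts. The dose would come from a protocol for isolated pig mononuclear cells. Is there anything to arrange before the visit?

Arrange a pilot. In healthy adult human blood in acid-citrate-dextrose, six hours of CpG-C induces mainly inflammatory genes, without the interferon signature seen in isolated mononuclear cells. Results vary by lab, but if pigs behave similarly, you would be ranking noise.

Compare three doses in blood and matched mononuclear cells from three healthy pigs, including medium alone and the agonist R848 as a positive control. Look for twofold rises in IFIT1 and MX1. If CpG-C works in blood, proceed. If only isolated cells respond while R848 works in blood, try isolated cells first.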